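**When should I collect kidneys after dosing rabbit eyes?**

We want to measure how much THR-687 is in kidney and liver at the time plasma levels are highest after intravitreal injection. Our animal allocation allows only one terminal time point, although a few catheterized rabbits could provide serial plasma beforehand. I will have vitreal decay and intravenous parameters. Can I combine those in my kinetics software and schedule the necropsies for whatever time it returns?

Use the catheterized rabbits before you book anything. If your software passes drug straight from vitreous to blood, it will suggest about two hours. THR-687 shows up in rabbit plasma promptly, but its broad maximum arrives around 12–24 hours after injection. You would be collecting every organ while plasma levels were still rising, and a single time point would never tell you so.

Not every lab or drug gives a late peak, so pin down the hour in your own hands.

Set up two simulations. In both, start the vitreal amount A at everything you inject and use dA/dt = −k1·A, where k1 is ln(2) divided by the vitreal half-life. In the first, route k1·A into the central compartment of your intravenous model. In the second, route it through an empty transit compartment, so that dB/dt = k1·A − k2·B and the central compartment receives k2·B. Explore a range of k2 values. Within threefold of k1 is worth including, but don't assume yours lies there.

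Next, give the serial rabbits your intended dose. Take closely spaced samples from the first hour to about three vitreal half-lives, including overnight, plus a few out to six. If the opening sample tops the rest, you need earlier draws before deciding.

Now overlay the first simulation and look at the climb, the crest and the decline. Don't judge it by total AUC, which is blind to a delay.

If all three agree, schedule from the direct model. If the crest is clearly later, as you should expect, lock k1 and the systemic rates and estimate one k2 from all your intravitreal plasma data. Let central volume vary too if the intravenous fit left it loose, then check the curve again. Even this improved model peaks somewhat early for THR-687, so book the necropsies for the middle of the broad peak you actually measure.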